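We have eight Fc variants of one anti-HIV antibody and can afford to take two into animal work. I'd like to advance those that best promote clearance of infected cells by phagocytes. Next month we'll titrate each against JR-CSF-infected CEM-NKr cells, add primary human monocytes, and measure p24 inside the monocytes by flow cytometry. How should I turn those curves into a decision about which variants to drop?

Ordinarily you would drop the variants with the flattest curves, but on CEM-NKr targets even good antibodies can look inactive. Infected primary CD4+ T cells can reveal monocyte uptake that this line misses entirely.

Not every lab finds this, so test it before selecting anything. Using a single batch of monocytes, try both infected targets with an established phagocytic antibody, its irrelevant match and medium alone. Keep a target on which the established antibody clearly exceeds the controls, or take primary cells if you can't compare. Then advance the two variants with the greatest background-subtracted uptake on that target.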